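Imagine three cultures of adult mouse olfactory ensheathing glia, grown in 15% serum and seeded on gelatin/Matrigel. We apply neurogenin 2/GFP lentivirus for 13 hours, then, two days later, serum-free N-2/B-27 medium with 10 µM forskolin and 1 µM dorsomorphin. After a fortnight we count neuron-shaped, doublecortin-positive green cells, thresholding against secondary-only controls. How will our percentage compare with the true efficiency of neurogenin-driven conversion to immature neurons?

Let's start with what earns a cell a place in our count. Green means it was transduced, shape reports its cytoskeleton, and doublecortin reports a protein characteristic of young neurons. Our secondary-only control sets the staining background, but doesn't tell us what caused the expression.

So what would we see if neurogenin did nothing? Ensheathing glia change shape readily, and serum withdrawal plus forskolin can give them small bodies and long, thin processes. That would badly inflate a count based on shape. But we also require doublecortin, which these glia don't ordinarily express strongly, and retracting the cytoplasm doesn't switch on a neuronal programme. Forskolin and dorsomorphin assist neurogenin-driven conversion, but they are unlikely to cause much by themselves, even with lentiviral infection. To distort a result in the tens of percent, they would have to induce convincing doublecortin in roughly a tenth of the cells. We'd instead expect many spindly green glia and very few that pass both tests.

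Could we have brought young neurons in with the tissue? Both olfactory bulb and mucosa contain doublecortin-positive cells, and lentivirus can label them. However, they persist poorly in adult glial cultures expanded in 15% serum, while the glia multiply. Survivors would matter if our yield were only a percent or two, but are unlikely to explain substantial conversion.

Our percentage should therefore be close to the true efficiency of conversion to immature neurons, with at most a small background contribution. We should express it per surviving green cell at two weeks, since that is the population we count. A GFP-only well in the same medium would put a number on the background, and we'd expect it to be near zero.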